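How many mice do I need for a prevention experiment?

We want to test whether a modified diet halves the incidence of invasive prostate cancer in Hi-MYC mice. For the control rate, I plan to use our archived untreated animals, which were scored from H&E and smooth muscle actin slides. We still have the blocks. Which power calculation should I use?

Best answer: Use a two-proportion calculation, but rescore first, because your baseline may be inflated. In this model, a cribriform gland can be nearly bare of actin yet remain pre-invasive, with basal cells still present.

Recut the blocks for p63 or keratin 5. Count a mouse as having definite cancer only when glands both infiltrate and entirely lack basal staining, confirmed on another level. Tally apparent microinvasion separately. It buds from cribriform glands and looks blander than prostatic intraepithelial neoplasia, so don't demand big nucleoli. Then calculate from the corrected incidence.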